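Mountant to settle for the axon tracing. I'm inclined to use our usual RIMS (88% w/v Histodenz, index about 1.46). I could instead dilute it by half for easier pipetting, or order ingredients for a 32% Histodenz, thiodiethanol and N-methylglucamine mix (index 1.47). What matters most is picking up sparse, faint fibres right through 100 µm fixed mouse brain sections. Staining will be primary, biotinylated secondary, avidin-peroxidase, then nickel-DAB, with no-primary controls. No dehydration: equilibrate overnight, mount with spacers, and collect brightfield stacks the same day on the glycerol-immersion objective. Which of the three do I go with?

Nickel-DAB fibres are visible in brightfield because they absorb light. Detecting a faint one through 100 µm of brain therefore depends on keeping the deposit intact while reducing scatter and blur from the surrounding tissue.

RIMS was developed for fluorescence imaging of thick specimens, where it works by bringing the index of the fluid closer to that of the tissue. That mechanism applies equally to transmitted light. Index matching weakens the outlines of unstained structures, but it does not remove absorption, so stained axons should stand out against a quieter background. The sections retain lipid and may not become perfectly transparent, especially in white matter, but at this thickness complete clearing is unnecessary and overnight equilibration should be ample.

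The change of label could matter chemically. However, the peroxidase has finished its work before mounting, so any azide in the RIMS has no reaction left to inhibit. The product is an insoluble deposit, and imaging on the day of mounting leaves little opportunity for slow fading or drying. The customary resin mount for DAB provides permanence and clearing, but it requires dehydration, which would shrink the depth being traced. Here the spacers protect that depth, while the no-primary controls reveal background from endogenous peroxidase or biotin.

Diluting by half would bring the index to about 1.40, midway between the stock and water. This would increase scatter and move the sample away from the roughly 1.45 to 1.47 for which glycerol objectives are designed. Easier pipetting would thus come at the expense of the deepest, faintest fibres. The thiodiethanol mixture raises the index by only 0.01, and any advantage in penetrating large blocks counts for little in a thin section soaked overnight. It would mean an order and an unfamiliar preparation for little expected gain.

Use the usual 88% Histodenz RIMS, undiluted, and proceed with the protocol as written.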